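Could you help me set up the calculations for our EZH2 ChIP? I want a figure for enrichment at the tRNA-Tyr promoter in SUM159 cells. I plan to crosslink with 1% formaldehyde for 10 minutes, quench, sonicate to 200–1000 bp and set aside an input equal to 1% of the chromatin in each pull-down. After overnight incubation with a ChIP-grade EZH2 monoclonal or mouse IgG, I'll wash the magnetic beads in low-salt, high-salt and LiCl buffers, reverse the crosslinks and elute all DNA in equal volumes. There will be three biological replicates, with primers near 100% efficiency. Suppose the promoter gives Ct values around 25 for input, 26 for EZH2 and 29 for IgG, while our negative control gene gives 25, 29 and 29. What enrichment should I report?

I'll start with the input. It represents 1% of the chromatin and the elution volumes match, so percent input is 1% × 2^(input Ct − IP Ct). At the promoter, that gives 0.5% for EZH2 and 0.0625% for IgG. At the negative control gene, both give 0.0625%.

Could the promoter simply be coming down nonspecifically? Stickiness would have to favour it eightfold, yet IgG recovers both loci equally, and the EZH2 antibody recovers no more of the control gene than IgG does. That leaves cross-reaction with another protein bound at this promoter. It would have to supply most of the signal to overturn the reading, which seems unlikely for a ChIP-grade monoclonal. EZH2 depletion would test it, but nothing here makes that a prerequisite for reporting the measurement.

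I would report eightfold enrichment over IgG at the tRNA-Tyr promoter, corresponding to 0.5% of input, against onefold at the control gene. Normalising to the control gene also gives eightfold. For the figure, I'd calculate percent input separately for each biological replicate and plot EZH2 beside IgG at both loci.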